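Can treating samples identically be unfair? Sonicate different polystyrene nanobeads in medium with serum, and the carboxylated ones stay separate while the aminated ones can aggregate. We don't know why, but simple vortexing leaves those same beads mostly single at first.

Or rank isolates of the gut bacterium Brachyspira by their power to rupture red cells, all in thin cultures. Some apparent weaklings match the best once grown denser, which is also unexplained. Both verdicts reflect how well a single setting happens to fit each sample.

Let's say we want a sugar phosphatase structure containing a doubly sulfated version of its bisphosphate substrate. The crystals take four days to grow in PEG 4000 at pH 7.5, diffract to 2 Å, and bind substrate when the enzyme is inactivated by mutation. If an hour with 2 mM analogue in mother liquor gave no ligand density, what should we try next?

Substrate and analogue are our two kinds of bead, and pH is the dial we haven't turned. In an acid phytase, a sulfated mimic can shed about a hundredfold in potency across 2.5 pH units and fail to appear where substrate binds. For our enzyme that is only a suspicion, but we might be abandoning a good ligand.

So before lengthening the soak, measure IC50 on both sides of 7.5, reaching well past the activity optimum, with substrate fixed. If pH is responsible, inhibition should strengthen markedly somewhere. Soak and cryoprotect as near that value as the crystals allow, in fresh, concentrated buffer with the analogue near its solubility limit.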